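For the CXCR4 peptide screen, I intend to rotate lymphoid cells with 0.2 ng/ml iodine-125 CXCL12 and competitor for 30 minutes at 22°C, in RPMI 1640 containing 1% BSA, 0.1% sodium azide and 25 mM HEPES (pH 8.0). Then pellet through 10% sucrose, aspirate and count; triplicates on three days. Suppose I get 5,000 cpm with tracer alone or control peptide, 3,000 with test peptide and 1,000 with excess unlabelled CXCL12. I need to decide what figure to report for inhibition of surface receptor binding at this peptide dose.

Your pellet contains tracer on receptors, tracer inside cells, and tracer stuck or carried down nonspecifically. BSA limits losses to the tube, and the sucrose spin leaves most free ligand behind with little time for dissociation. What remains nonspecifically is estimated by your 1,000 cpm blank.

Internalised CXCL12 would also be competable and so count as specific binding. Azide does not stop glycolysis in RPMI, but together with 22°C and only 30 minutes it should limit uptake. More importantly, uptake begins with surface binding, so a competitor should reduce both roughly in proportion. The figure would shift materially only if uptake were large and the peptide affected it separately, which is unlikely here.

CXCL12 can also bind surface glycosaminoglycans, from which excess cold ligand might displace it. At roughly 25 pM tracer on lymphoid cells, which generally carry little heparan sulfate, high-affinity receptor binding should dominate. An AMD3100 tube would confirm the assignment to CXCR4.

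Report 50% inhibition of specific binding at this dose. Specific binding falls from 4,000 cpm (5,000 minus 1,000) to 2,000 cpm (3,000 minus 1,000), while the control peptide gives 0% inhibition. The 40% fall in raw counts understates the effect because it includes background.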